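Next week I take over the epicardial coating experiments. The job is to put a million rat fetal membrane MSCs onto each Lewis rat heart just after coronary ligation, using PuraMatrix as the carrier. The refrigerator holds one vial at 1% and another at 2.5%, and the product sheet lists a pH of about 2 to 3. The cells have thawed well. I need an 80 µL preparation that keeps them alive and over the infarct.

It is tempting to add NaOH first, but I must leave it out. Neutralizing clumps the peptide and kills more cells. Sonicating the clumps would recover viability while giving me a coat that leaves the heart within an hour, probably because assembly needs to finish in place. MSCs tolerate the unneutralized mixture, at pH 4–5, for an hour.

My target is 0.8–1.0% peptide, since weaker gels slip and 1.2% harms cells. Equal mixing rules out the 1% vial. From the stronger one, sonicated to thin it, I need 80 × 0.8 ÷ 2.5, or about 26 µL, plus 14 µL of 30% sucrose. The cells go into 40 µL of Hanks' balanced salt solution. With the heart exposed, I will combine them gently and apply dropwise within twenty minutes.

The neutralization evidence is slim, so I will check dead-cell staining against saline at 10 and 60 minutes. A 20 µL drop must also hold on a vertical slide for five minutes. The deciding check is whether labeled cells remain on the heart an hour after closure.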